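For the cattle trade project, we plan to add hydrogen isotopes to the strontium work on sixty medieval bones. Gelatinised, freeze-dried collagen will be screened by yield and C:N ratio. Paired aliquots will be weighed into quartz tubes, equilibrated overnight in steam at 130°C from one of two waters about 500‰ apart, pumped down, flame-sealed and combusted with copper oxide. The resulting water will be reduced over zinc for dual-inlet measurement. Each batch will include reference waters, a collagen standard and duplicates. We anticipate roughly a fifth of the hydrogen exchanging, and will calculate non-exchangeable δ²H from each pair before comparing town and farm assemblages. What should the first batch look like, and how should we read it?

If a fifth of the hydrogen exchanges, waters 500‰ apart should leave our paired aliquots about 100‰ apart, so every pair carries its own check. Hot steam can also hydrolyse and collapse gelatin, but lost structure matters little in material already denatured, and both aliquots get the same treatment. Contaminated collagen should mostly be caught by yield and C:N, while the reference waters will reveal any offset or scale compression from the zinc.

The steam touches more than collagen, though. Quartz carries surface hydroxyls, and the copper oxide, which must be inside before we seal, offers plenty of surface for holding water. Whatever survives pumping can be released during combustion and measured as sample hydrogen. Reference waters taken straight to the zinc would never see this, and duplicates could agree while sharing it.

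How much would it matter? Retained water carries the steam's label, so it would look like extra exchange. If it makes up the same proportion in both tubes, it should largely cancel in our calculation. If it varies with oxide load, sample mass or pumping, it will not, and an extra 2% of hydrogen lying 400‰ from the sample would move one measurement by 8‰. Errors of that kind could blur a modest town and farm contrast. We cannot tell whether retention will be that large, but finding out is cheap.

We will give the first batch to the collagen standard, in replicate pairs at matched masses, with the reference waters and with collagen-free tubes holding the same weighed copper oxide taken through each steam. Separations near 100‰, corrected values agreeing within about 3‰ and blanks below roughly 1% of sample hydrogen will clear us to start the bones. Wide or erratic separations with appreciable blanks will point to retained water, in which case we lengthen the hot pump-down and repeat before spending medieval collagen.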